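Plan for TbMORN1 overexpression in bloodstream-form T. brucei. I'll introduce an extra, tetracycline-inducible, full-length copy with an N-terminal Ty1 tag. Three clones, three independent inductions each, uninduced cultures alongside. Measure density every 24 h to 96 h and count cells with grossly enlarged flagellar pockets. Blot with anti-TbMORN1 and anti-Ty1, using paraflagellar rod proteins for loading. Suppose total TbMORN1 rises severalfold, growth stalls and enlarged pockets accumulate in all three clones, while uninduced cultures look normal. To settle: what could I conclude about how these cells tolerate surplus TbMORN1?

I picture a cell dividing roughly every seven hours, building a new TbMORN1-containing hook complex at its flagellar pocket neck each cycle. Within hours of induction, it has several times its usual supply. All its rapid endocytosis passes through that pocket, so disturbed traffic soon causes swelling and stalls growth. Daily sampling should catch this, provided the controls are diluted to keep them growing.

Could the cell be reacting to Ty1 instead? The tag would have to turn an otherwise harmless surplus into a poison. That is possible in an oligomeric protein, but Ty1 is only ten residues long, is routinely tolerated in trypanosomes, and leaves the full TbMORN1 sequence intact. A severalfold imbalance in a structural subunit is the likelier disturbance, and inducing an untagged copy would confirm it. Tetracycline at usual induction doses is essentially harmless, and three clones with normal uninduced cultures argue against integration effects.

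I would conclude that bloodstream-form cells tolerate a severalfold surplus of TbMORN1 poorly, with growth arrest and enlarged pockets consistent with impaired pocket function. I would describe it as overexpression of Ty1-tagged protein, without claiming a precise threshold or mechanism.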